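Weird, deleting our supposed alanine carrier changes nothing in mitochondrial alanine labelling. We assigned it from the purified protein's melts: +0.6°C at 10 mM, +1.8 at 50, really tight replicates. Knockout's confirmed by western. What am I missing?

The likeliest explanation is that it isn't an alanine carrier. Alanine and glycine can stabilise detergent-purified mitochondrial carriers that don't transport them, by up to about 1°C at only 10 mM, so your shift is weak evidence. It could also come from low-affinity binding of something resembling the real substrate, or from buffer effects. Tight replicates and a larger shift at 50 mM don't settle it, because nonspecific effects also repeat and grow with concentration. Even specific binding doesn't establish transport.

The quickest check is a set of melts on other proteins. Test alanine at 10 and 50 mM on yours and a few carriers with unrelated substrates, such as the phosphate, ADP/ATP and oxoglutarate carriers. Match buffer, detergent and lipid, since the size of the effect may depend on them, and measure each against its own baseline. If the others shift about as much, drop the assignment. You can also compare L-alanine with D-alanine, glycine and sarcosine from 1 to 100 mM at matched pH, but it's a shift well above the other carriers' that would justify pursuing it.

The second possibility is that your labelling can't see the transport step. Cytosolic alanine aminotransferase converts alanine to pyruvate, which can enter through the pyruvate carrier and be turned back into alanine in the matrix. Even slow entry can also give normal enrichment at a late time point. Measure initial uptake into isolated mitochondria over roughly 10 seconds to 2 minutes, with about 1 mM aminooxyacetate to block transamination and 5 to 10 µM UK5099 to block pyruvate entry. Include a labelled sucrose control for trapped medium, and compare amounts taken up as well as enrichment.

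Third, another carrier may be covering for it. If a defect appears only when you also deplete the closest paralogue, and restoring your gene rescues it, redundancy is your answer.

The most direct test is labelled alanine uptake into proteoliposomes, with and without 10 mM internal alanine, against empty vesicles and a working carrier. If that is negative too, treat the protein as an orphan again. Your knockout is then very useful, because comparing its mitochondrial metabolites with those of wild-type and rescued cells could point you to the real substrate.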